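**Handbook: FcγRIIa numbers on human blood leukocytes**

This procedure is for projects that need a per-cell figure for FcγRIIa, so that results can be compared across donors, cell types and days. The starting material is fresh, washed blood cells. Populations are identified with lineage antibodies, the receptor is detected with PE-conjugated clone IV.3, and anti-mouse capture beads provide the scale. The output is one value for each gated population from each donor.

Block FcγRIIb in every FcγRIIa measurement tube. At the saturating concentrations needed for counting, IV.3 also binds FcγRIIb, so the apparent count is roughly IIa + f × IIb, where f is the fraction of IIb bound. Basophils can be badly overcounted, while monocytes and neutrophils should change little. Dilution undercounts IIa, and neither generic Fc block nor background subtraction removes the error. The times below are starting points.

1. **Titrate IV.3 on cells and beads.** Saturating one does not guarantee saturating the other.
2. **Keep cells on ice in azide-containing buffer.** This stops blocking antibodies from altering surface receptor numbers.
3. **Add a validated Fc block.** It limits Fc-mediated binding, and Human TruStain FcX can be used without losing specific detection. Compare staining with and without your product, because other blocks or serum may compete.
4. **Add unlabeled 2B6 N297Q at 10 µg/mL for 15 minutes.** This is the key step. The antibody covers FcγRIIb, and its aglycosylated Fc binds Fcγ receptors poorly.
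5. **Without washing, add saturating IV.3-PE and gating antibodies.** Leaving 2B6 present maintains the block. Incubate for 20 minutes, then wash cold.
6. **Stain beads with the same IV.3 concentration in each experiment.** This ties the scale to that day's reagent and settings.
7. **Fit log binding capacity against log fluorescence.** Convert the cell signals, then subtract the converted fluorescence-minus-one value to remove background.
8. **Run a companion tube without 2B6.** Results differ between laboratories, so verify the effect here. Blocking should bring B cells near background and leave monocytes essentially unchanged. Raise 2B6 if B cells stay positive. The drop on target cells estimates the error avoided.
9. **Report antibody-binding sites per cell.** Bivalent binding can undercount receptors by up to twofold.

Omit 2B6 when measuring FcγRIIb itself or cells that lack it, such as platelets.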